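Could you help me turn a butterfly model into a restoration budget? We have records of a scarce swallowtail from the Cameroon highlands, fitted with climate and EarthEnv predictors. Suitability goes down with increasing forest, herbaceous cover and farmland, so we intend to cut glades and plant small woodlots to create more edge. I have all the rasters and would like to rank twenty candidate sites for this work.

First test the case for edges. Your predictors combine cover with agreement among source maps, so those declines may simply point to places the maps label inconsistently.

Calculate the top class score per pixel, dropping open water and restoring any omitted land classes. Overlay it on suitability, and contrast butterfly records with background locations. If promising sites score unusually low, the model cannot justify cutting glades, since they could be mosaics, unclassifiable vegetation or mislabelled intact forest. Inspect them on foot or with independent high-resolution images, then rank candidates by the habitat you confirm.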